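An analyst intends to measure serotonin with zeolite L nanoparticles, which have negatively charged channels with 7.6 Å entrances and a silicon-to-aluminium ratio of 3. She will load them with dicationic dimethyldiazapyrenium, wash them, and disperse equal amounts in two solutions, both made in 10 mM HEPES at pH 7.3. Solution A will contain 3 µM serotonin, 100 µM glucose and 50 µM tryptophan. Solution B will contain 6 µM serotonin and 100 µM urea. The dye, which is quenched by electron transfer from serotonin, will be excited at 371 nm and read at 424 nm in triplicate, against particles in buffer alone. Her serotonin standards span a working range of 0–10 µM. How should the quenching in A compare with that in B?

Solution B should be quenched more than solution A, with each reading close to the standard for its serotonin content, 6 µM and 3 µM respectively. The quenching in B will be about twice that in A if the response is linear over this range, and somewhat less than twice if the binding sites are beginning to fill.

At pH 7.3, serotonin carries a positive charge. It is drawn into the negatively charged channels, where its electron-rich indole ring can sit against the dye and transfer an electron to it on excitation.

Tryptophan is the one additive worth a second look, because it also has an indole ring and is present at about seventeen times the serotonin concentration in A. To interfere, however, it must accumulate beside the dye. It is a zwitterion with no net charge, and its carboxylate is repelled by this aluminium-rich, strongly anionic framework, so its uptake should be far too weak to make up for that excess. At 50 µM it is also much too dilute for appreciable collisional quenching, and it absorbs negligibly at 371 and 424 nm.

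Glucose and urea are neutral, have little affinity for the channels and are not effective electron donors to the dye. Both solutions share the same buffer and amount of particles, so the difference in quenching will reflect the twofold difference in serotonin.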